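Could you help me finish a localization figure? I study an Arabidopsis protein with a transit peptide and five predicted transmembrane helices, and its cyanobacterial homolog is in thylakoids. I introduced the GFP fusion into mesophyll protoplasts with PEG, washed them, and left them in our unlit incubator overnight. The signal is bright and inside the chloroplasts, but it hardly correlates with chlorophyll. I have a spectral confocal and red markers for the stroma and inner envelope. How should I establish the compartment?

Labeling this protein stromal now could mistake a stopover for its destination. Import carries on in an unlit incubator while thylakoid delivery can stall, even for very hydrophobic proteins. The decisive change is to illuminate the cells while they express the fusion.

1. Grow donors on a reversed schedule of 12 hours light and 12 hours dark. Overnight incubation then coincides with their day, giving more healthy protoplasts.

2. Co-transfect your fusion with the inner envelope marker, since low chlorophyll overlap alone cannot tell envelope from stroma. Transfect the stromal marker in parallel.

3. Wash, resuspend in W5, and divide each sample between two plates. Keep both at 22 °C for 12 hours, one under chamber lights and one in darkness. No best intensity is known, so begin with the level your plants grew at.

4. Image about 16 cells per condition, unmix GFP from chlorophyll, and calculate Pearson correlations against both chlorophyll and the envelope marker.

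5. Expect chlorophyll values around zero for stroma and around 0.7 for thylakoids. An envelope protein should correlate weakly with chlorophyll and strongly with its marker.

6. If your fusion follows chlorophyll only in light, while the stromal marker remains distinct, assign it to thylakoids using the lit cells. The dark plate then shows import without delivery. If the plates agree, use either.

For an early hint, give any healthy cells left from last night five hours of light and look again. Add cycloheximide to one portion as the lights go on to ask whether existing protein moves. This shortcut is less well documented than the full incubation.

The light requirement rests on one overexpressed protein, SCY1, and its truncations, so your own paired plates must decide whether it applies. Finally, describe any overlap as thylakoid association. Claiming insertion takes biochemistry, such as carbonate extraction and protease protection.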